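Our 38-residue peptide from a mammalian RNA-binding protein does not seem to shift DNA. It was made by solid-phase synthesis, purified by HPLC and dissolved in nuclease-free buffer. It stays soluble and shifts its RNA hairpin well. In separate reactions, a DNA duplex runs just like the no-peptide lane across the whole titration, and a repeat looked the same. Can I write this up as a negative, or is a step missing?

Yes, you can write it up. An absent DNA shift is suspect when an RNA-binding protein comes from bacteria, because cellular RNA can stay with it even through denaturing purification and obscure DNA binding. Your peptide was chemically synthesized, so it has never met host RNA, and RNase pretreatment would add nothing. The hairpin shift also shows that the material is active. Present the two titrations together, give the buffer and highest peptide concentration, and state that you detected no binding to this duplex under those conditions.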